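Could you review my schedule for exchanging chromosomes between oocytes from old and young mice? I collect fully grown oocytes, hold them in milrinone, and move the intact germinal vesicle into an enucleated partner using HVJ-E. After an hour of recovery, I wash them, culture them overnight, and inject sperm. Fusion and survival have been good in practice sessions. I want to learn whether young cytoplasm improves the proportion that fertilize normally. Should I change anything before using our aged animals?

The usual schedule is to transfer, rest, and then inject, and its flaw appears when the oocytes are at metaphase II. Aspiration and fusion, even with HVJ-E, can release that arrest, so some eggs enter anaphase before receiving sperm. In that setting, injecting the intact recipient and immediately exchanging spindles, with low cytochalasin and quick fusion, can preserve fertilization. Laboratories report mixed results, so anyone making that switch should test both orders.

You, however, are moving germinal vesicles. Your oocytes are in prophase I and have no metaphase II arrest to lose. They also need to mature before they can respond properly to sperm, so keep your schedule.

1. Hold the denuded oocytes in milrinone throughout manipulation, and soften them with your established cytochalasin treatment.
2. Open the zona and remove the recipient's germinal vesicle with as little cytoplasm as possible.
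3. Aspirate the donor germinal vesicle, touch the karyoplast briefly to HVJ-E, and place it under the recipient's zona against the membrane.
4. Confirm fusion, rinse away the cytochalasin, and allow your hour of recovery.
5. Wash out the milrinone thoroughly and mature the oocytes overnight.
6. Select those with a first polar body and inject sperm, keeping the interval from washout the same in every group.
7. About six to eight hours later, count zygotes with two pronuclei and a second polar body. Divide by the number reconstructed for overall yield, and by the number injected to separate fertilization from maturation.

To answer your question, compare old nuclei in young cytoplasm with old nuclei transferred into old cytoplasm, so both groups undergo the same surgery. Include young-to-young transfers and unoperated oocytes matured and injected alongside them to measure the cost of handling. Staining tubulin and DNA in a few matured oocytes will show whether they have built normal spindles.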